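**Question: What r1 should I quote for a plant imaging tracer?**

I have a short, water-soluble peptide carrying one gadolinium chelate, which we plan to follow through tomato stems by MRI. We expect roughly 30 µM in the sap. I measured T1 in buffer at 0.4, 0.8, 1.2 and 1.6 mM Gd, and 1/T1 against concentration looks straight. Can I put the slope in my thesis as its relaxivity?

**Best answer:** Not yet. Even soluble peptide chelates can cluster and tumble more slowly, so a straight-looking millimolar series could give about twice the dilute relaxivity. The evidence covers few peptides, so test yours.

Extend your series to span 0.02 to 2 mM, replicating the buffer and weakest samples. For every tube, calculate r1 = [1/T1 − 1/T1(buffer)]/c, using seconds and mM Gd, and plot it against log concentration. Quote one number only if the values agree within error. If they climb, report the curve and use the dilute end for your tracer.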